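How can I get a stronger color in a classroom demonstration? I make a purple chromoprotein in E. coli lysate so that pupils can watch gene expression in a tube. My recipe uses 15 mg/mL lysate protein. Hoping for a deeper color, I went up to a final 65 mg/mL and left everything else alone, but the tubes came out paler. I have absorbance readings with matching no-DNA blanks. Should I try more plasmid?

Best answer: Try more nucleoside triphosphates (NTPs) first. Concentrated lysate has a higher NTP optimum, so your old recipe can make it perform far worse than dilute lysate. Test one, two and three times your usual amount of all four, then readjust magnesium, which they bind. Those doses can inhibit a 15 mg/mL reaction, so judge them at 65. Expect to regain much of the color, with little improvement over your original tubes. The evidence comes from a fluorescent reporter, so confirm the effect with your chromoprotein on another day.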